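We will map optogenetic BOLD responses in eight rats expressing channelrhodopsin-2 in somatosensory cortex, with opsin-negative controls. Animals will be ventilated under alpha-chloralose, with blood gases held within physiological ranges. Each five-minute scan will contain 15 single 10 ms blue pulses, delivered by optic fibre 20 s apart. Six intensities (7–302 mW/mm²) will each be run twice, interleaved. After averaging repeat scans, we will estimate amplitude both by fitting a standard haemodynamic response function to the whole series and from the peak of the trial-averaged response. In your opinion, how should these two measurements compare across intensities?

I picture a neuron under the fibre. Its channels open for 10 ms, it fires once or a few times if the light is strong enough, and local inhibition quietens it for a few hundred milliseconds. It then has almost 20 s in darkness. Nearby arterioles dilate, the BOLD signal peaks after roughly 2 to 4 s, and it is largely back to baseline by 10 s.

Could the fifteenth pulse find a tired system, so that pooling trials misleads? Synaptic depression mostly clears within seconds, and so few spikes impose little metabolic load. Channelrhodopsin recovers more slowly, but one brief pulse desensitises only part of the pool, and most of that recovers in the interval. I would need a large, intensity-dependent decline to bend the curve, and I expect a small one at most. Even then, both estimates average the same trials and would fall together, so adaptation would not separate them.

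I also wonder about the shape of the fitted function. A human default peaking at 5 to 6 s is late for a rat and could appreciably underestimate amplitude. However, the stimulus always lasts 10 ms, so the response should change mainly in height, and the mismatch would impose a roughly constant factor. It would take a shift in timing of a second or more across intensities to disturb that much. At the dimmest setting, picking a maximum from 30 averaged trials will also add a little upward noise bias, which the opsin-negative animals can help gauge.

I therefore expect the two measurements to agree closely in trend, rising with intensity, perhaps flattening at the top, and relating approximately linearly to each other. Their absolute values need not match, with the fit probably lower if it uses human timing. I would use rat timing and express both as percentage signal change.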